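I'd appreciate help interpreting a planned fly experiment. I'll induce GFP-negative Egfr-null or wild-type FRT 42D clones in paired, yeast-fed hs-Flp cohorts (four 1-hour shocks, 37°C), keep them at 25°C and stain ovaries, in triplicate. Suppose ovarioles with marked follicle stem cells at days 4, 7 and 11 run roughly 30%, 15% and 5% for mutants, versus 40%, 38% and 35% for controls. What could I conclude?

Between days 4 and 11, the mutant frequency falls sixfold, giving a half-life of roughly three days. Controls lose only about an eighth, giving a half-life of roughly five weeks. Unequal induction cannot explain this, since each decline is measured against its own starting value.

One concern is that transient clones could be mistaken for stem cell clones at day 4 and then wash out. Transient cells leave the germarium within a few days, however, whereas the mutant frequency falls another threefold after day 7. Miscounting on the necessary scale should also produce a steep drop in controls. Residual GFP could hide some early clones, but its dilution would raise later counts, which is the opposite of the mutant trend.

The supported conclusion is that follicle stem cells need their own EGFR to persist normally in the niche among cells that retain it, with mutant clones disappearing roughly ten or more times faster than controls. The lower day 4 value is compatible with loss already being under way. These counts do not distinguish death, differentiation, detachment or competitive replacement following slower division. Cleaved Dcp-1 staining, EdU labelling and clone position at days 4 to 7 would help separate them.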